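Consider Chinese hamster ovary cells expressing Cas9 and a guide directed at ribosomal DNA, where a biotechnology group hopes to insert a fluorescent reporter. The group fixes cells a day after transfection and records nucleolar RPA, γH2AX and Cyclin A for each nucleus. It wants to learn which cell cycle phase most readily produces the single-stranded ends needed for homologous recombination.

An expressed nuclease can recut accurately repaired sites, so later fixation also means longer damage. Define F(t) as RPA-positive damaged cells divided by all damaged cells at time t. If F rises promptly in S/G2 and belatedly in G1, the difference between them opens and then shrinks. A small late difference therefore cannot establish equal readiness. It follows that one should sample from delivery onwards, comparing phases as soon as both are comparably damaged and S/G2 RPA exceeds the inactive-Cas9 background. Report later G1 signal separately. The window is about 1–2 hours for I-PpoI mRNA in human cells, but must be measured here.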